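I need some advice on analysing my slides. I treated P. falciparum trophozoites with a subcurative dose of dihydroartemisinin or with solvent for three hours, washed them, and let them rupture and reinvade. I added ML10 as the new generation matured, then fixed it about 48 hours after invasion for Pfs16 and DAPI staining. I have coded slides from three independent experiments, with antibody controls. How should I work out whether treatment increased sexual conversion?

You can use the Pfs16-positive fraction from the slides you have. That readout becomes doubtful when rings receive dihydroartemisinin and those same cells are stained before the cycle ends, since the marker can rise without further sexual development. You stained the offspring of the exposed parasites. In the cycle after exposure, Pfs16 remains a reasonable measure of conversion.

Keep the slides coded, and use your antibody controls to set one positivity threshold for both arms of each experiment. Choose fields in the DAPI channel, count every parasite once regardless of its number of nuclei, and then score its Pfs16 signal.

For each culture, percentage conversion is 100 × positive parasites / total parasites. Divide the treated value by its matched solvent value, and present all three ratios with the underlying percentages. Base your uncertainty on the independent experiments, since fields from one slide are not separate replicates.

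If the ratios are convincingly above one, report increased conversion in the cycle following trophozoite exposure. You do not need to repeat the work with another readout.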